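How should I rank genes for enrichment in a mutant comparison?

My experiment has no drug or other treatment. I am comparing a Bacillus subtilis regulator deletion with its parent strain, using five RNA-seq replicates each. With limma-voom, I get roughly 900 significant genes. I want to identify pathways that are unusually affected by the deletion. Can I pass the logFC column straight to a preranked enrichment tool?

That column mixes the deletion's effect with each gene's transcriptional plasticity (TP), its tendency to vary across conditions. A twofold shift may be exceptional for one gene and routine for another, whether a mutation or a drug caused it. Limma models replicate noise, which does not capture this range. Regress TP out before ranking.

Start with B. subtilis counts from diverse conditions, ideally 600 or more samples. Remove genes under 150 bp, normalize by trimmed mean of M-values, and calculate reads per kilobase per million (RPKM). Discard genes unexpressed in over 1% of samples or in the bottom 1% of Shannon diversity across samples, and discard samples with over 5% of genes unexpressed.

Next, compute each gene's mean and standard deviation (SD) of log2(RPKM + 1). Fit SD against mean by LOESS (span 0.7, degree 1). A gene's TP equals its residual plus the average fitted SD.

Now take your genes with a TP value and adjusted P < 0.05. The Spearman correlation between TP and |logFC| should be positive. If it is not, or you cannot assemble a diverse compendium, skip the adjustment. Otherwise, fit log10|logFC| against log10(TP) by LOESS (span 0.5, degree 1), once for upregulated and once for downregulated genes. With residual e and that direction's mean fitted value m, calculate:

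score = sign(logFC) × (10^e + 10^m)

The correlation between TP and |score| should now be near zero. Revisit the span if a trend survives.

Sort scores from highest to lowest, run preranked enrichment, and repeat with the same genes' raw logFC. At adjusted P < 0.1, label pathways gained, lost or consistent. Gains should lean toward low TP and losses toward high TP. Lost pathways may still respond, though no more than their plasticity predicts.

An advantage over test-statistic ranking has not been established, so also report your moderated t ranking and confirm gains independently.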